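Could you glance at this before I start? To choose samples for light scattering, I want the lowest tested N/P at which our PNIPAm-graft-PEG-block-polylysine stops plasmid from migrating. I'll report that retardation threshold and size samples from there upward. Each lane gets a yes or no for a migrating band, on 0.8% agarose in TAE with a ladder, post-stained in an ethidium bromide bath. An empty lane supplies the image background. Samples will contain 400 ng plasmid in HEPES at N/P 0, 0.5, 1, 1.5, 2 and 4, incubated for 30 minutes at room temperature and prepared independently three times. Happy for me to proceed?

Picture a gel with a migrating band at N/P 0.5 and none from 1.5 upward. Could anything besides complex formation remove it? Degraded plasmid or failed staining would also affect N/P 0, which is your free DNA control, and the ladder reports on staining independently. A misloaded well could imitate retardation once, but hardly at the same ratio in three separate preparations.

What about DNA that is present but invisible? Polylysine can exclude ethidium from condensed plasmid, so the wells may look dark at high ratios. That would undermine a calculation of bound fraction from well fluorescence. You are only asking whether a band migrates, however, and DNA condensed enough to exclude nearly all dye is unlikely to travel as a normal band. Free plasmid will stain readily, with even a small fraction of 400 ng visible. Post-staining also keeps the dye from competing during complex formation, and an empty lane is adequate background for this call.

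Suppose instead that bands persisted in every lane. Could the gel be undoing good complexes? Polylysine remains largely protonated in TAE, and 30 minutes is ordinarily plenty for electrostatic assembly. The neutral chains might push the threshold above charge equivalence, but N/P 4 leaves considerable room for that. PNIPAm collapse could alter the particles, although room temperature is below its usual transition near 32 °C, and the binding itself comes from the lysines.

Does the result support the use you intend? Retention in the well cannot distinguish compact particles from aggregates, but that is what the light scattering will address. The gap between 2 and 4 would limit a precise estimate of binding stoichiometry, whereas you are reporting only the lowest tested ratio that stops migration. Your spacing is also finest around charge equivalence, where the change is most likely.

Yes, proceed as written. The series has the control and replication it needs to choose your samples for sizing.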